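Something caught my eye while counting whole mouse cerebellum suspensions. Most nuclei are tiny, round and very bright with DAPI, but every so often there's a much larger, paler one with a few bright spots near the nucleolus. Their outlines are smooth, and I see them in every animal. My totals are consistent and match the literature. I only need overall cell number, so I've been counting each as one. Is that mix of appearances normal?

Yes, that mix is normal. The tiny, round, bright nuclei are granule cells, which make up the great majority of cells in the cerebellum and stain intensely because their chromatin is tightly packed. The large, pale ones are most likely Purkinje cells, perhaps with some Golgi cells and neurons from the deep nuclei. Their DNA is spread through a larger volume, and the bright spots are clumps of heterochromatin, which characteristically sit against the nucleolus in mouse Purkinje cells.

Counting each as one is correct, since the spots all belong to a single nucleus. Smooth outlines and consistent totals suggest your preparations are in good shape, so carry on as you are.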